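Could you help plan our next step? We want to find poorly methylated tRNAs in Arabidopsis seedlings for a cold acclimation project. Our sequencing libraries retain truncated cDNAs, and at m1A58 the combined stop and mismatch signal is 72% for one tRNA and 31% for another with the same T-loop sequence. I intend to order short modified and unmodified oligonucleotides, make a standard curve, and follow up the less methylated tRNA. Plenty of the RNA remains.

Spend the oligonucleotide budget on a direct measurement first. Your curve could be beautifully linear and still have the wrong slope for either tRNA. Reverse transcriptase reads some m1A as ordinary A, and that share can vary between sites with similar surroundings. One shared curve would simply preserve your present ranking, right or wrong.

1. Keep both candidates. Check the signals against methyltransferase-deficient material and correct for background. Given equal cDNA recovery, they are lower limits, and either tRNA could be fully modified.

2. Purify each tRNA from the leftover RNA. If another m1A is present, isolate the fragment containing position 58.

3. Digest to nucleosides and run LC-MS with an isotope-labelled internal standard. Multiply m1A/A by the molecule's adenosine count. Choose your candidate from these occupancies, allowing about 10% error.

4. Divide each sequencing signal by its occupancy. This checks whether detection really differs, which is worthwhile because the evidence is sparse and comes from rRNA.

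5. For the cold treatments, apply each factor only to its own tRNA, keep the protocol fixed, and regard changes as semi-quantitative.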